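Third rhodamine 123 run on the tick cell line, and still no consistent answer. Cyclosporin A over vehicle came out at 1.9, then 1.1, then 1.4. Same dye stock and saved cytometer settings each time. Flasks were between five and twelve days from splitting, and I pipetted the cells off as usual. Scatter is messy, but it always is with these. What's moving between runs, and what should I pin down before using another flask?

The likeliest variable is the state of the cells, through flask age and harvest damage. Five- and twelve-day cultures can differ in both pump activity and mitochondrial potential, which drives rhodamine uptake. Pipetting then adds a varying share of damaged cells that hold dye poorly.

Before using another flask, reanalyse all three runs with a tight intact-cell gate, singlets and medians. If the ratios converge, debris and clumps were a large part of it. If they follow flask age, that points to the culture, though three runs can only hint.

Then pin down these:

- Use one seeding density and harvest age, say day seven, with a feed the day before.
- Harvest gently, rest the cells for an hour, and add DAPI or propidium iodide before reading, since scatter won't reliably exclude dead cells.
- Count them and load at a fixed density, such as 500,000/mL.
- Fix the timing and temperature, then hold samples on ice. Dilute cyclosporin A freshly at constant serum, as it binds plastic and protein.

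Use the next flask to compare gently rinsed-off cells with a portion pipetted as usual, each in triplicate with and without inhibitor. A difference implicates harvesting. If healthy cells repeatedly give about 1.1, there may be little cyclosporin-sensitive efflux, so cross-check with calcein-AM, which doesn't depend on mitochondrial potential.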